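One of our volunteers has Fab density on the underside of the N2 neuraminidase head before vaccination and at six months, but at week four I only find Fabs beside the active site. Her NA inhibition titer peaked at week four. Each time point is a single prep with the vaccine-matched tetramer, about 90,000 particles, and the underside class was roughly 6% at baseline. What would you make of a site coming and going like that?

I'd suspect the underside antibodies were there throughout and dropped below detection at week four. EMPEM reports which Fabs occupy enough particles to form a class, so a minor specificity can disappear without its serum concentration falling. The inhibition peak fits a burst of antibodies around the active site, which would dominate classification and, at fixed total Fab, could hinder underside binding if the two clash. As that burst wanes, the older response becomes visible again.

Ordinary prep and classification variation is just as important to exclude. Six percent is only about 5,400 particles, and a modest change in Fab input, stain depth or orientation could hide them. Underside Fabs may also be sitting unnoticed on particles classified by their active-site Fabs. A real loss and recovery is least likely, given the roughly three-week half-life of IgG and continuing production by plasma cells.

Start with the data you have. Pool all three time points, align them to a low-pass filtered NA reference without Fabs, apply C4 symmetry expansion, and classify without alignment using a mask over the underside site. Then count occupied protomers by visit, repeating with a few different class numbers. Check the week-four 2D classes for side views too, since top views can conceal these Fabs.

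If it remains missing, repeat all three visits side by side with the same NA lot and measured Fab amounts, around 500 µg per 10 to 15 µg of NA. Add a week-four prep with two to three times more Fab, and aim for about 200,000 particles, tilting if views are limited.

The best independent check is serum competition against an underside mAb by BLI or ELISA, using a dilution series and confirming that an active-site mAb doesn't block your probe. Steady or increased competition at week four would show that the response persisted. For now, I'd report the site as "not detected at week four" and avoid treating class percentages as titers.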